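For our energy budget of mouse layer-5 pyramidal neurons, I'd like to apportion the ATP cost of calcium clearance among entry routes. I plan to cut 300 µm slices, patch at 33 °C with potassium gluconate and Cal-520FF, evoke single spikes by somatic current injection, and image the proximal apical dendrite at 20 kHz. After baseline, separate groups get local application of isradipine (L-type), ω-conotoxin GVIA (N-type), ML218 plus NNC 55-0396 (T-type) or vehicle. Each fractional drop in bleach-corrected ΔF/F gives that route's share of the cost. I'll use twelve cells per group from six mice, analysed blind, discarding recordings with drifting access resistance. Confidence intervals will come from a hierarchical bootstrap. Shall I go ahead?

Let's follow the dendrite through one spike. It depolarises, calcium channels open, and much of the calcium enters during repolarisation, when the driving force rises before the channels close. For a fractional drop to equal one route's share, the dye must respond proportionally and the other routes must carry on unchanged.

The dye looks suitable, since low-affinity Cal-520FF should stay far from saturation, and 20 kHz resolves the rise. Dialysis could cause rundown while we wait, and local application could move the dendrite, but the vehicle group should reveal both. Pumps and exchangers have different ATP costs, though calcium from different routes largely mixes before removal, so influx is a reasonable proxy.

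The harder problem is that entering calcium helps end the spike. It opens nearby calcium-activated potassium channels, particularly BK, for which N-type channels are a plausible trigger. When we apply conotoxin, we may remove that brake, widen the dendritic spike and admit extra calcium through the remaining channels. The signal could barely fall, or even rise, and we would assign a zero or negative cost to a route carrying substantial calcium. Conversely, blocking T-type current could weaken depolarisation and exaggerate its share. Labs have reported mixed results on both of these waveform changes. Vehicle controls cannot reveal either effect, and an unchanged somatic spike does not guarantee an unchanged dendritic one.

I am fairly confident that this feedback puts the apportionment at risk, though its size here is uncertain, so I would make two changes. First, we should record the dendritic spike before and after each blocker, by dendritic patch or voltage imaging. Second, we should derive the shares from blocker-sensitive calcium charge while replaying the drug-free waveform in voltage-clamped dendritic patches, with sodium and potassium currents blocked and resistant calcium current left unassigned. The imaging would then describe each drug's net effect on the intact dendrite.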